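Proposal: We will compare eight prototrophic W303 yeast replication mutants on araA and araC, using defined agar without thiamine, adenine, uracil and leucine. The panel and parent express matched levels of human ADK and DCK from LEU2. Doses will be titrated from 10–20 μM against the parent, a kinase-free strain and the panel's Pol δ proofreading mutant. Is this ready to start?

Review: Whenever cells must convert a compound before it can harm them, healthy growth may reflect failed conversion and be misread as tolerance. Ordinary yeast escapes these two drugs mainly because it barely performs their first phosphorylation.

That error requires cells without suitable activating enzymes, and yours have both adenosine kinase and deoxycytidine kinase. In this background and on this medium, the pair is sufficient for both drugs, and native uptake supplies it adequately without a foreign transporter. Go ahead as proposed, and compare the mutants at a dose that inhibits the proofreading control while sparing the parent.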